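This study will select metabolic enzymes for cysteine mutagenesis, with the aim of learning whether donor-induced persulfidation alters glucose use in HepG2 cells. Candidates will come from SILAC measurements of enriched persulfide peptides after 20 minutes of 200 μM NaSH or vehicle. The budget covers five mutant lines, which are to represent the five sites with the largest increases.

We will confirm induction before ranking candidates. Brief sulfide exposure can leave nearly every site unchanged even when polysulfide or prolonged slow-release treatment raises most, so the top five could be noise.

A pilot will compare NaSH and Na₂S₄ (200 μM, 30 minutes) with vehicle. If only Na₂S₄ shifts the distribution, it will supply the candidates, which we will describe as polysulfide-responsive. If neither does, we will troubleshoot.

Published findings conflict for untested reasons, as sulfide salts can elevate total persulfidation in other cells over 1 to 24 hours. We will therefore also check total signal in ours.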